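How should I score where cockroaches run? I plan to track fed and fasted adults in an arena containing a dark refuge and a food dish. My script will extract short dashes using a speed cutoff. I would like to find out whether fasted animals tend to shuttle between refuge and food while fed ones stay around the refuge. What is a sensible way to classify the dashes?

Most people would start by tagging each dash as refuge, food, both or neither, using the frames between onset and offset. Keep those tags, but they only show where the insect was fast. Its departure and arrival can lie outside those frames.

This matters in rats learning platform avoidance, where a large group difference in darts touching just one goal can become undetectable after a second is added at either end, and new differences can emerge. Whether cockroach dashes are similarly sensitive is something to test on your tracks.

Tag every dash three more times, with 0.5, 1 and 2 s added both before and after. For each version, compare the category shares and the fed versus fasted contrast with the originals. Wider windows can only keep or add zones, so they aren't automatically truer, and even matching results may all miss the ends of a long journey.

Report any changed conclusion window by window, or say that none changed. Reserve "shuttling" for dashes that the video places within one unbroken run between refuge and dish.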